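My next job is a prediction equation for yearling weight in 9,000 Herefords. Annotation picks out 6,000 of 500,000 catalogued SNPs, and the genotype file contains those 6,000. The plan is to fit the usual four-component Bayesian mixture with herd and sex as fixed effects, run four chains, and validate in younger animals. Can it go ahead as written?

A short list drawn from a vast set of correlated predictors makes me think about misplaced credit. Weak effects are difficult to pin down, and can drift to substitutes in a larger competing class. In BayesRC, that can leave hundreds or thousands of tiny effects outside even a complete annotation, which is why interpreting them takes simulation on one's own genotypes.

But the substitutes have to be in the model. The other 494,000 SNPs exist only in the catalogue, so they can't receive any effects. Our 6,000 may well tag causal variants that we haven't typed, and for prediction that is useful.

There is no split between classes to calibrate, and the plan is ready. I'll fit the mixture with herd and sex, confirm that the four chains converge, average their SNP effects, and measure accuracy in the younger animals.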